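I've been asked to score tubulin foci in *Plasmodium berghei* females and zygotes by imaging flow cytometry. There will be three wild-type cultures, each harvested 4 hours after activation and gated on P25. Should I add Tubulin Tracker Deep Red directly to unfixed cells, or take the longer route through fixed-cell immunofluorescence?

The quick route relies on a stain finding its own way in, and anything blocking it would make me undercount. Jelly left on a fish retina probably does that, leaving the cells beneath too faint to score.

But that requires an obstacle in my samples. In this parasite, the trouble comes with 24-hour ookinetes, which can stay dark despite their microtubules. Two minutes in 250 µg/mL lysophosphatidylcholine, then a wash, lets some label. Reports vary, so for ookinetes I'd compare treated and untreated aliquots.

My harvest is at 4 hours, when the focus stains in intact cells. I'll stain directly, at 1:2000 with anti-P25 for 45 minutes at room temperature, then resuspend, filter and acquire.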